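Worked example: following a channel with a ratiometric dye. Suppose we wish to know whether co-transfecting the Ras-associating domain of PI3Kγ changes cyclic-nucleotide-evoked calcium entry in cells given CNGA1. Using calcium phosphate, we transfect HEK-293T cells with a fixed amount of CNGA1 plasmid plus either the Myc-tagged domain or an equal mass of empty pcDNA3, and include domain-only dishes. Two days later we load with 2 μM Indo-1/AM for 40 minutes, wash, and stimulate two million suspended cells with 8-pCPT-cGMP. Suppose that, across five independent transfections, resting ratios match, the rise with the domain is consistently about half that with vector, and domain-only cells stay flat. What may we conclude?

Indo-1/AM enters cells and is trapped when esterases remove its ester groups. Binding calcium shifts its emission from about 485 nm to about 405 nm, so the ratio reports cytosolic calcium largely independently of dye loading and cell number. The membrane-permeant 8-pCPT-cGMP opens CNGA1 channels, letting calcium in, and the cuvette signal averages the response over two million cells.

The controls make the comparison straightforward. Matching resting ratios show that both groups start from the same level. Flat domain-only traces show that the response requires CNGA1. Empty pcDNA3 equalises the total DNA, which matters for calcium phosphate precipitation.

We might wonder whether the domain was expressed at all. Failure to express it would tend to make the groups alike, however, and they consistently differ. We might also wonder whether some dishes simply took up less channel plasmid. Calcium phosphate transfection does vary, but chance variation would favour sometimes one group and sometimes the other. It is a poor explanation for a similar halving in five independent transfections with the same amount of CNGA1 plasmid.

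A systematic fall in channel abundance is possible, including through competition for the cell's expression machinery. That would be one route by which co-transfection lowers calcium entry, so it bears on the mechanism while leaving the answer to our question intact.

We may therefore conclude that co-transfecting the Ras-associating domain reduces cyclic-nucleotide-evoked, CNGA1-dependent calcium entry, roughly halving the measured rise. The size refers to the Indo-1 response, since the ratio is not strictly linear with calcium.

Whether the cells have fewer surface channels or less active ones is the next question. Blots for Myc and for total and surface CNGA1, with an unrelated co-expressed protein for comparison, would address abundance and specificity, and patch recordings would address gating.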